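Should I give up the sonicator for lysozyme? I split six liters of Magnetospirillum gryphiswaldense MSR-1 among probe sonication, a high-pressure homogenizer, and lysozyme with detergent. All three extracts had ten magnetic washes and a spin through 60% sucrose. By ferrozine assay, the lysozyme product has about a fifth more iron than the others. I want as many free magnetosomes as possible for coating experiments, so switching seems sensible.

Best answer: Picking the tube with the most iron is the standard approach, but it assumes that all the iron belongs to released particles. Whole MSR-1 cells are magnetic and can get through your entire cleanup. Perhaps only 25–45% of their iron is magnetite, and the rest washes away only if they break. Worse lysis can therefore give you more iron and fewer usable particles.

Start by measuring lysis for each treatment, repeating the extraction if you kept no samples. Count cells before and after disruption by flow cytometry or microscopy, using a permeant DNA stain. Call the fraction remaining u.

Next, work out how far each reading could be off:

Measured iron / free magnetosome iron = 1 + k × u / [f × (1 − u)].

Without measurements of your own, take 0.25–0.45 for f, the growth-dependent fraction of cell iron in magnetite. Take 0–1 for k, the recovery of intact cells divided by that of free particles. Suppose lysozyme opens 90% of your cells. With k = 1, the ratio is about 1.25–1.45, so your extra fifth could not be credited to better extraction.

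Then look for whole cells in each product by electron microscopy, covering many fields at low magnification. Any product containing them needs further disruption and purification before another ferrozine assay.

These figures are calculated and the supporting evidence is indirect, so test the explanation instead of dividing by the ratio. Rewash two aliquots of the lysozyme product, sonicating one thoroughly beforehand. Carryover is likely if that one loses its cells and more iron than its partner. Nano-flow cytometry offers a second opinion, although it suits single, membrane-wrapped particles, scores each chain once, and misses large clumps.

Meanwhile, stay with mechanical lysis. Use about 20 minutes of cold, pulsed sonication for the fullest release, or homogenize at 10 kpsi for chains and scale. Ferrozine is reasonable once lysis is nearly complete and no cells remain.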